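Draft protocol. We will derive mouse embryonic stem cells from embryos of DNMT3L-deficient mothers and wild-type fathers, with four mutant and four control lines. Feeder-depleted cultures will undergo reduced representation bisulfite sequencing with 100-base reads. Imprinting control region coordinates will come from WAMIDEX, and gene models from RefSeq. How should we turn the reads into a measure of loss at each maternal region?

Comments. Borrowed coordinates easily become a pass-or-fail test, and any such test undercounts true cases that don't fit its template. Biochemists who require two proteins to pull each other down in both directions reject real partners, since many pairs work only one way.

Here the casualties would be imprinted CpGs on the wrong side of an approximate border. The catalogue can split or cut short a real region, and a sequenced patch may fall almost wholly in the omitted part. A lost imprint could then pass as retained or unassessable. Most intervals will probably stand, but check them first:

1. Test genome-wide, requiring 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01.
2. Plot all covered CpGs in intervals, gaps and 1–2 kb flanks.
3. Merge or extend wherever roughly 50% control methylation and severe mutant loss continue across replicates.
4. Freeze the boundaries, average all adequately covered CpGs regardless of significance, and report original and revised scores.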